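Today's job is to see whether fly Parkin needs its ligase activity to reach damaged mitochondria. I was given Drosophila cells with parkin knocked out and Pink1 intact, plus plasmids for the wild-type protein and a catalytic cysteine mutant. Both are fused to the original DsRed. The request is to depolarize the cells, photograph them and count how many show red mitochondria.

Original DsRed is a tetramer, so these plasmids could mislead me. Self-associating tags let inactive human Parkin accumulate on scarce phospho-ubiquitin, bypassing the ubiquitination feedback it normally needs. A red mitochondrial signal could therefore falsely suggest that catalysis is unnecessary.

I will remake both constructs with monomeric GFP and judge the requirement from those, imaging all four with and without depolarization. Disrupting phospho-ubiquitin binding, as A320R does in human Parkin, should remove any DsRed rescue. The evidence comes from one human cell line, so this comparison must settle it for flies.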